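An estradiol-controlled gene is meant to let a botanist decide when cells make the growth hormone auxin. However, the gene leaks, and cells given no estradiol can already grow better than wild type. Using them as the baseline hides the benefit, or even makes induction look harmful.

Protein chemists face something similar when they cover a binding surface with a fused tail and mutate that tail to make a negative control. The mutant can still block completely, probably because its attachment holds it close to the site. Both comparisons fail because the supposedly idle reference is doing something.

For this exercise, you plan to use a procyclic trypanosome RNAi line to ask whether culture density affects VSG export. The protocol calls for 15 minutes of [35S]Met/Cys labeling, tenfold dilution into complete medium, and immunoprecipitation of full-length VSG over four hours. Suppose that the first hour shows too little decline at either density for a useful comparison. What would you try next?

To solve this, ask which process is being counted as stopped without proof. The botanist relies on omitting inducer, the chemist on a mutation, and you on unlabeled medium. If labeling survives that step, new radioactive VSG will offset what departs, and you might wrongly decide that little early export occurs. This does happen in some of these lines, for up to 30 minutes, although the mechanism is untested.

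A better comparison group helps in the other two cases, but here the leftover activity itself needs stopping. Normalizing to the peak would miss transport already in progress.

Repeat the chase with and without cycloheximide in the prewarmed medium, trying 10–100 µg/mL. Collect cells and medium at 0, 5, 10, 20 and 30 minutes. If full-length plus released signal is constant without drug, dilution is adequate and export may really be slow. If it grows, use the lowest dose that stops the increase, from time zero, at both densities.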